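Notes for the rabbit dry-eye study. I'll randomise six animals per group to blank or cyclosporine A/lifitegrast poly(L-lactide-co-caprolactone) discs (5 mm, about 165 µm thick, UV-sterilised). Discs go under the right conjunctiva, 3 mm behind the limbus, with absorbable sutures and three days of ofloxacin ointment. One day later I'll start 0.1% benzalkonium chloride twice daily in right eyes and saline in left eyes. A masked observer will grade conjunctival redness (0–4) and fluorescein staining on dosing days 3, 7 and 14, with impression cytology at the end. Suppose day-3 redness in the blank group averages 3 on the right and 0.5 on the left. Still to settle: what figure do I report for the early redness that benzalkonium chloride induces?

The tempting calculation is 3 minus 0.5, giving 2.5 grades of redness from benzalkonium chloride. If that figure proved wrong despite sound masking, randomisation and quiet saline eyes, the cause would have to be something else that differs between right and left. Here, only the right eye has had a conjunctival incision, an implanted disc, sutures and ointment. The blank discs control for the drugs, but every eye receiving benzalkonium chloride has also undergone surgery.

The size of that contribution depends on timing and position. Dosing day 3 falls only about three to four days after the operation, when wound hyperaemia, swelling and suture reaction are ordinarily still present. The disc lies 3 mm behind the limbus, within the very tissue being graded. Ofloxacin limits infection but does not suppress this sterile inflammation, and a masked observer cannot tell which cause dilated a vessel. Surgery could plausibly account for one to two grades, as a rough estimate, which would be much of the observed difference. Benzalkonium chloride at 0.1% is an irritant and probably contributes too, but it may also aggravate the wound, so the effects need not simply add. A score taken before the first dose would not resolve this, because surgical redness changes over the following days.

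No figure for redness induced by benzalkonium chloride alone can be obtained from this design. The defensible report is a day-3 mean of 3 in eyes given blank implants plus benzalkonium chloride, against 0.5 in unoperated saline eyes, with the 2.5-grade difference attributed to the combined procedure. Isolating the added effect of the irritant requires blank-implanted eyes given saline on the same schedule, while its effect alone requires dosing unoperated eyes. The comparison of drug-loaded with blank discs remains valid, although an early benefit may partly reflect reduced postoperative inflammation.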